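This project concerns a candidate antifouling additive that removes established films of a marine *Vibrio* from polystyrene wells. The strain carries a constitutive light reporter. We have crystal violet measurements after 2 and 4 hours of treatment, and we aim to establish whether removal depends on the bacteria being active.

The usual first attempt would be to repeat the assay in preservative-strength sodium azide, 0.02–0.2%. That could leave metabolism running and make a cellular response look purely chemical. *Salmonella* biofilms can require roughly 6% (w/v) for 2 hours, although this is unverified for our organism.

**Calibration.** We will expose established films to 0.5–10% azide, alongside untreated wells, and record light every 15 minutes overnight. We will adopt the mildest pretreatment giving sustained background readings.

**Comparison.** Pretreated films will receive additive or vehicle, with azide either continued or withdrawn. At both time points, we will calculate percent remaining as 100 × additive absorbance / matched vehicle absorbance, using blank-corrected values.

**Decision.** Results will count only if azide alone preserves biomass and suppression persists with additive present. Removal restored by withdrawal will support metabolic dependence. Removal during suppression will suggest independence. Failure in both arms will be inconclusive. Salt-matched controls and viable counts will accompany the comparison.

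**Safety.** Azide is acutely toxic, so we will weigh it in a hood and rinse it away before acidic steps.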